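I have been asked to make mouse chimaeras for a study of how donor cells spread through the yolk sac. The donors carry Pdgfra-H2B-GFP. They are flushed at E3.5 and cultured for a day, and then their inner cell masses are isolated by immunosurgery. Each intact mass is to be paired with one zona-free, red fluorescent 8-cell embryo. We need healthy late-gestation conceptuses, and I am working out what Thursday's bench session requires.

After that extra day, each inner cell mass will have two faces, epiblast and primitive endoderm. It can no longer make trophectoderm, so the host has to wrap it completely. That means I must put the endoderm against the blastomeres, with the epiblast pointing away.

If I just drop pairs into wells, some will land with the endoderm outward. It will stay there, occupying surface that should be trophectoderm. Those embryos can cavitate and implant but fail before term, so I would discover the loss after using the recipients. Probably trophectoderm cannot spread over another polarised epithelium, although that is unproven.

So I need the fluorescence stereomicroscope. I will keep the partners apart in M2 with 300 µg/ml phytohaemagglutinin, turn the green layer towards the host, and nudge until they stick. After an M2 rinse, each pair goes into KSOM under oil, where I will look again in case it has rolled.

Before booking transfers, I will culture a pilot for 48 hours and confirm that continuous CDX2-positive trophectoderm covers every donor cell.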